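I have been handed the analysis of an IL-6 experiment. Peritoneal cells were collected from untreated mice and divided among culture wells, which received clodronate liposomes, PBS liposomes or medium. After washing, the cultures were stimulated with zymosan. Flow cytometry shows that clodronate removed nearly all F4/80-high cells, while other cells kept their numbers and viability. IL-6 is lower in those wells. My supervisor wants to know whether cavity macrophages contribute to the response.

I will compare IL-6 between clodronate and PBS-liposome wells, paired by donor mouse, and interpret the drop as a cavity macrophage contribution.

Attribution would be harder had the liposomes been injected. In a living mouse, even a small intraperitoneal dose reaches the blood and kills most Kupffer cells, whose replacements later disguise the loss. These cells first met clodronate in a dish, so no liver or omentum was exposed. With depletion and bystander viability already confirmed, I can run the ordinary paired analysis without examining other organs.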